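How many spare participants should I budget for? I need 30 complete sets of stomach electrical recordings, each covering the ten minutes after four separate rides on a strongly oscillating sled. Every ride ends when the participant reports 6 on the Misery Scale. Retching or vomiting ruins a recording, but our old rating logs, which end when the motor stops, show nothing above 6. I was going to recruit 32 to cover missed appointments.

Budget for about 40, plus cover for missed appointments. Mild nausea can become retching or vomiting within 30 seconds, even when ratings had seemed stable, and your logs end too soon to show it. Across four rides, expect to lose roughly a quarter of your people, giving 30 ÷ 0.75 = 40. Prepare consent and cleanup accordingly.

That fraction is poorly established, so check it by logging recovery in your first participants. If vomiting is unacceptable, end rides before nausea, at 5 or even 4, although this remains an untested safeguard.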